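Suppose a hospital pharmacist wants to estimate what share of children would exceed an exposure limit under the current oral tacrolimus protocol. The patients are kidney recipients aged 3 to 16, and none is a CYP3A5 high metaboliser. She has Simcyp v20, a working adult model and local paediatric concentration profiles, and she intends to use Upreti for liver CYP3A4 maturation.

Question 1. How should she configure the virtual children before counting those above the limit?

She should use Upreti in the gut as well as the liver, by selecting the liver profile and copying its CYP3A4 ontogeny parameters into the intestinal settings. Selecting it for the liver alone leaves intestinal enzyme at the adult level at every age. Because the gut wall metabolises much of a tacrolimus dose, oral exposure is very sensitive to that level. The default gives AUCs about twice those observed in such children, with the largest excess in the younger ones, so she would count far too many as overexposed. Changing the gut removes most of this bias and its dependence on age.

Question 2. How should she confirm the setup for her hospital?

Different labs get different results, so she needs her own comparison. She holds the Upreti liver curve, doses and demographics fixed, and simulates first with a flat gut and then with the Upreti gut. For each run, she divides predicted AUC, peak and trough by the observed values and plots these ratios against age. She looks for ratios near one that do not drift in younger children. Swapping to default Salem would not answer this question, since Salem brings its own maturing gut curve and would alter both organs together.

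Question 3. If the AUCs now agree, can she count high peaks and troughs with equal confidence?

No, because the correction is partial. On average, peaks stay roughly 40% too high, so the model will tend to overcount children above a peak limit. Troughs move from too high to roughly a fifth too low, so it will tend to undercount children above a trough limit. That matters if the ward doses by troughs. She should begin with Upreti in both organs, make the local comparison, and report the share above the AUC limit, giving any peak or trough count together with its direction of bias.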